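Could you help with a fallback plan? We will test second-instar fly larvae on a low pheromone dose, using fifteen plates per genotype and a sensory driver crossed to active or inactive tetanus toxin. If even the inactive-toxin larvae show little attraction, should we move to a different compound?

You would be judging the compound by animals that are already manipulated, and a reference with effects of its own can hide a real response. Antiviral coatings can look ineffective beside bare steel, because wet steel also reduces some viruses. Your inactive toxin could likewise be eroding attraction, making you abandon a good pheromone.

Although it cannot cleave its target, it can give scores between those of non-expressing and silenced larvae, possibly through indirect toxicity. First run a dose-response curve in larvae expressing neither toxin. Then, at an attractive dose, test both toxin groups alongside matched larvae carrying UAS-TNT and the driver's empty landing site. Those supply your normal value. Until you have it, say that normal attraction is unmeasured and may exceed your inactive-toxin score.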